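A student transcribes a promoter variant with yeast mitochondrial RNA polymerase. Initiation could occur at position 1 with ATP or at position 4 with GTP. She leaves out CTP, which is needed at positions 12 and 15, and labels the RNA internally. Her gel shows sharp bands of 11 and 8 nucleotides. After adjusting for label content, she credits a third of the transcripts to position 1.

**What could her conclusion get wrong?** It may count downstream RNA as upstream RNA. Misincorporation or trace CTP can carry polymerase past position 12, and 15 − 4 equals 12 − 1, so either start can yield 11 nucleotides.

**What can she report now?** The upstream share lies between zero and a third, however sharp the bands are.

**Which experiment tests the assignment?** She should repeat the reaction with [γ-32P]GTP as the only label, skipping phosphatase and including an inactive-enzyme control. This marks only downstream 5′ ends, so a labeled 11-mer reveals read-through.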